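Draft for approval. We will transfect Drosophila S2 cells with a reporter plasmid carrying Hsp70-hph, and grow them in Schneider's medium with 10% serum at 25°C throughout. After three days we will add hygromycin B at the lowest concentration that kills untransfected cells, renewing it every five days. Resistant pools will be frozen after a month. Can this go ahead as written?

Comments. The dose is defined by what it kills, while the cells you want must survive on a switchable gene that is never switched on. Background output from such genes is an unreliable defence, probably because it sometimes supplies too little protein. You could lose real transfectants and blame the transfection, or retain only unusually strong expressers.

In whole flies, resting Hsp70 can confer resistance to G418, puromycin and blasticidin, whereas hph calls for 30 minutes at 37°C on days 1, 3, 5 and 7. The requirement also shifts with insertion site. Cultured cells often integrate many copies and may manage unaided, so treat this as something to check before approval.

1. Divide transfected and untransfected cells among several doses, including vehicle.
2. Leave half at 25°C. Heat the rest to 37°C for 30 minutes before adding drug, then every two days for a week, as a trial schedule.
3. Compare viable counts with vehicle cultures given the same heat treatment.
4. Choose the lowest dose that clears untransfected cells, and retain heating if it improves transfectant recovery.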